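Confirmatory tests in water microbiology are meant to establish whether a culture is Legionella pneumophila. It should need cysteine and should clump antibody-coated beads. For unknown reasons, some genuine isolates grow sparsely without cysteine and also fail the bead test, so contamination is undercounted.

Neutralization tests are meant to show which HIV strains an antibody acts against, usually by requiring 50% inhibition. Some antibodies block only a fraction of each virus population, however much is added, and their real activity is scored as nothing. In both fields, a boundary drawn around typical positives leaves a class of true ones outside.

**Worked case**

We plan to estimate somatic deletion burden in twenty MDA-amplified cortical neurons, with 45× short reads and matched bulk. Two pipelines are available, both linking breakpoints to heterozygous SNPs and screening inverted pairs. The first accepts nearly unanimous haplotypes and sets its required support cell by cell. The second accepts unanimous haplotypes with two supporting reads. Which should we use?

Unanimity is such a boundary. A deletion with one dissenting read corresponds to the atypical isolate or the partly inhibited strain: it is real, but is dismissed before other evidence is heard. The second pipeline will therefore miss true deletions. Unlike an isolate, however, a reject cannot be settled by retesting the same material, because early chimeras persist in amplified DNA. A looser rule needs statistical control.

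Choose the first pipeline. Mismapping and mis-clipping make some deletion reads look like reference, so unanimity forfeits about 30% of real deletions, whereas tolerating one such read retains about 85%. Require at least two supporting reads, at most one non-supporting read on that haplotype, and no supporting reads on the other.

After removing germline events, calculate T(c) for each cell: the candidates with c supporting reads divided by the positions with c phaseable reads. Fit T(c) = k1 + k2·exp(−k3(c−2)) with nonnegative parameters, excluding cells that show no decay. Keep calls from the smallest threshold at and above which the decaying term contributes under 10% of the total, and scale k1 to the genome for burden.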